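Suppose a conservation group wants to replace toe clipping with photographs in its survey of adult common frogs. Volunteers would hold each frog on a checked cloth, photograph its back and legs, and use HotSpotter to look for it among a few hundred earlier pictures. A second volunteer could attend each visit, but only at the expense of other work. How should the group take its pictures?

**1. Why might the planned pictures rank poorly?**

In adult agile frogs photographed indoors within a season, HotSpotter ranks the true match first less reliably with dry restraint than with underwater restraint. It matches shadows cast by uneven dry skin, and removing these is presumably how water helps. Common frogs could behave similarly, and the checked cloth might add errors.

**2. What should change straight away?**

Use a plain background, block direct light and draw the hind legs gently back by the ankles. A repeated posture keeps leg markings comparable, a benefit that is lost when frogs swim loose.

**3. How should the group decide about the second volunteer?**

Photograph the same frogs held dry and held briefly under clean, shallow water, at both capture and recapture. Keep background, shade and pose identical, and verify identities by eye. For each method, search a realistically sized database and calculate 100 × true matches ranked below first / true pairs queried. Assign a helper for underwater holding if it lowers that percentage enough to justify the time.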